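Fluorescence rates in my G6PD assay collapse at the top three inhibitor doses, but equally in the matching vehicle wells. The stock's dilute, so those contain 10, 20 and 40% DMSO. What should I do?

The DMSO is almost certainly causing the collapse, so exclude those three doses and repeat with less solvent.

1. Make a stronger stock, ideally 100 times your top dose, for 1% final DMSO. That is 40 times your present concentration. If you have no solid, dry down an aliquot and redissolve it, provided the compound is stable and nonvolatile.
2. Test the enzyme at 0, 0.5, 1, 2 and 5% DMSO, and choose a level that retains at least 90% of the rate.
3. Make the serial dilutions in DMSO and add the same volume to every well, including controls. Your lower doses need repeating too, since the next one down presumably contained 5%.
4. Check the top doses for precipitation in assay buffer, and read them with NADPH but no enzyme to catch fluorescence interference.

If you can't get a stronger stock, stop at the highest dose the solvent limit allows. Should that give less than 50% inhibition, report the IC50 as greater than that concentration. Normalising to nearly dead vehicle wells won't rescue the existing points, because it mostly amplifies noise.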